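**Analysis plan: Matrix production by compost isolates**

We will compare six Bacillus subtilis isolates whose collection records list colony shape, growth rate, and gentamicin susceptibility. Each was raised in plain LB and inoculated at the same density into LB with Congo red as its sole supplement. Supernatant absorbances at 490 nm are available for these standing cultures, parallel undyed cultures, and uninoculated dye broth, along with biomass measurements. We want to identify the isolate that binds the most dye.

Congo red was the broth's only supplement, and gentamicin appears only in the collection records. When that antibiotic is present in liquid dye medium, it can precipitate the dye and mimic binding. These cultures never received it, so the standard analysis applies.

We will compute percent bound as 100 × [1 − (S − B)/C], using the dyed culture for S, the undyed culture for B, and uninoculated dye broth for C. Isolates will be ranked from the existing readings, with normalization to biomass where growth differs.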